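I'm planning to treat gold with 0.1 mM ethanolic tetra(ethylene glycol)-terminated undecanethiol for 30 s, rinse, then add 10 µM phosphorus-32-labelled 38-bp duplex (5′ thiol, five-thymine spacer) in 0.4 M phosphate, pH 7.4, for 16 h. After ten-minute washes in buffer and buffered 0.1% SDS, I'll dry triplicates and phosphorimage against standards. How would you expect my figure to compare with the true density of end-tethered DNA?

The phosphorimager counts every labelled molecule left on the gold, however it is attached. So the question is whether much DNA could survive your washes without a gold-sulfur bond.

On bare gold I'd take that seriously, because exposed bases adsorb strongly, particularly in single-stranded DNA. Your surface is different. Thirty seconds in 0.1 mM thiol should put down a substantial, though imperfectly ordered, layer, and its ethylene glycol ends offer DNA very little to hold on to. There will be defects, which let the thiolated end reach the metal over 16 hours, but a small gap that admits a linker is a poor landing site for a stiff duplex about 13 nm long.

Then there is the DNA itself. Its bases are mostly paired and stacked inside the helix, and 0.4 M phosphate will keep a 38-base-pair duplex stable at room temperature. The exposed spacer is only five thymines, and thymine has the weakest affinity for gold of the four bases. The salt also screens repulsion between duplexes, which helps them pack as they tether.

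Finally, ten-minute washes in buffer and SDS should remove carried-over solution and loosely held molecules while leaving the gold-sulfur bonds intact. For direct adsorption to distort the result, a sizeable population would have to get through the glycol layer, grip the gold without using its thiol and withstand both washes. That is unlikely with this combination. Drying may lay the molecules flat, but it comes after washing and does not change how many are there.

I'd expect your figure to be close to the true density of end-tethered DNA, with any excess from directly adsorbed molecules probably small beside the calibration error and the scatter among triplicates. Convert the counts to molecules using your standards, divide by the exposed area, and report that as the tethered density.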